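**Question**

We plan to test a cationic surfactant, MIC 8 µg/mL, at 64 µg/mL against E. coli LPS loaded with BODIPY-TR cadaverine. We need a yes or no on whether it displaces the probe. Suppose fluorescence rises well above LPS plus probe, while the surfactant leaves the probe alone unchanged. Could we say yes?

**Best answer**

A lone high dose of a greasy compound invites caution, since aggregation can shrink a response. A plant extract can likewise make cells leak at low doses and seem harmless at high ones, possibly because it precipitates.

Here, monocationic amphiphiles can lose signal from about twice their MIC, probably because mixed micelles with LPS quench the freed probe. Your control wouldn't exclude that, and it matters when ranking compounds or interpreting a weak reading.

However, you are asking only whether displacement occurs. Quenching subtracts light, so it cannot manufacture the rise you describe. Run the single concentration as planned, and if that rise appears, report that the surfactant displaces the probe.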